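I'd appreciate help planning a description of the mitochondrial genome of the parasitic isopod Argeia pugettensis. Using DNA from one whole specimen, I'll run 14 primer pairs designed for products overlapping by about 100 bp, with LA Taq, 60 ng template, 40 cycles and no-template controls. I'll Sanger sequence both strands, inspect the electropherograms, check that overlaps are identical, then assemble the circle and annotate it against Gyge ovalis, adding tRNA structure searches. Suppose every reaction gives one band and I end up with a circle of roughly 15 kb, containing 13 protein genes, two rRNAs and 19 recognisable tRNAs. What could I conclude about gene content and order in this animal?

Nineteen tRNAs is three short of the usual animal set, but that is unsurprising in isopods, whose mitochondrial tRNAs are often truncated and hard to recognise. It gives little reason to doubt the assembly, since clean reads and identical overlaps around the whole circle make a skipped segment unlikely. Simply list those three as not detected, which does not imply loss.

You could conclude that this animal has the standard 13 protein genes and two rRNAs, plus at least 19 predicted tRNAs, in the order and orientation assembled. The overlaps establish that order independently of Gyge ovalis, so you can compare the two maps and report differences among confidently identified genes as rearrangements.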